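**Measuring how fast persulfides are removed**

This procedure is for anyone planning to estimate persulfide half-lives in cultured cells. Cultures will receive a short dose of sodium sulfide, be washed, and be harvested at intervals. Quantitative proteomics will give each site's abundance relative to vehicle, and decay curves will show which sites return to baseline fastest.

1. Pilot the loading step in your cells and assay, comparing sulfide, vehicle and a Na₂S₄ positive control. In HEK293 cells, 200 μM sulfide for 30 minutes measurably raises almost no sites, leaving little decay to fit. Polysulfide raises nearly all those quantified.
2. Trust your own pilot, because labs' results differ for unknown reasons. Sulfide raises total persulfidation in several other cell types over 1 to 24 hours.
3. If only polysulfide works, try other sulfide doses and times. If neither works, troubleshoot. Start the washout series only after confirming a rise.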